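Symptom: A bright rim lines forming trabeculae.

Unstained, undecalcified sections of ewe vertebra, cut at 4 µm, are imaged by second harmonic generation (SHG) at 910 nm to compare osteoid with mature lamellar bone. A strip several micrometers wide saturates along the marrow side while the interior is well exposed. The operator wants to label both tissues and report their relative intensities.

Likely cause: The rim is deep osteoid. Labeling it dense, mature bone reverses the tissues. Deep osteoid has few fibrils, but its collagen appears ordered enough to give strong SHG, while mineral may attenuate the signal from bone.

Remedy:

1. Reimage both regions in one frame, setting the gain on the rim.
2. Obtain a backscattered electron image of that same section. A consecutive section cannot reliably locate so narrow a strip.
3. Align the images on osteocyte lacunae. Osteoid can be invisible in backscatter, so matching outer edges would force the rim onto mineral.
4. Provisionally label the bordering strip with SHG but little or no mineral as deep osteoid.
5. Calculate (osteoid − background)/(bone − background) from neighboring areas of similar lamellar orientation, excluding the mineralization gradient. Expect a value above one.

Limits: This ordering rests on little evidence, so check it across your animals. Do not extend it to woven bone, superficial osteoid, thick specimens or decalcified tissue. Assess fibril content by transmission electron microscopy.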